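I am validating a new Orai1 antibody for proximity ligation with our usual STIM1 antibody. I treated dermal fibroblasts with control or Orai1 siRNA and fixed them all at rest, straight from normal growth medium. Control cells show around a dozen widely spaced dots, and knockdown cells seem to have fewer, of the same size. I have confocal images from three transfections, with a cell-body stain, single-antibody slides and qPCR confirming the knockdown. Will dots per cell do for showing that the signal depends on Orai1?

Yes, dots per cell suits this experiment.

Counting can fall short with this pair when store depletion drives the proteins into clusters, because dots may then enlarge with no gain in number. Your cells were all fixed at rest, and their dots are well separated and equal in size across groups. That concern does not apply, so go ahead with the ordinary analysis.

1. Confirm that control and knockdown slides from each transfection were stained together, amplified for the same time and imaged with the same settings and plane selection.
2. Outline cells using the cell-body stain. Selecting them by their dots would tend to leave out those with the best knockdown.
3. Subtract background and choose one threshold per experiment using the single-antibody slides. Make sure it retains the clear dots in control cells.
4. Count within each outline using Analyze Particles in Fiji, with a minimum size that removes pixel noise. Check a few overlays by eye, and keep empty cells as zeros.
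5. Average the counts for each condition within each transfection, then divide the knockdown mean by its matched control mean. Show all three ratios, since the transfections are your independent replicates.
6. Plot the single-antibody counts beside the other counts. A consistent fall toward that background supports dependence on Orai1. Some signal may remain because siRNA rarely removes all of a protein, and qPCR only tells you about the transcript.

Should you later use the antibody after emptying the stores, be aware that labs report mixed results on whether counts rise, for reasons still untested. For that work, check count, area and intensity in your own stimulated and unstimulated controls before settling on one. For the present validation, the counts answer your question.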